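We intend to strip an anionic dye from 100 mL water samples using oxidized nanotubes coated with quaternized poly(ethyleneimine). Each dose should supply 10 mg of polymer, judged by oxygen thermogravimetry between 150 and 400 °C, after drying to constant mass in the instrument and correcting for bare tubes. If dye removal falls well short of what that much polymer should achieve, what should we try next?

Moisture is the usual suspect, but your drying step excludes it. What remains is an unselective reading attributed to a single component, and those overshoot when the procedure recruits a second source. A reagent used to trap free cysteine in cell extracts does this, pulling in cysteine that was bound to pyruvate.

Your furnace may be recruiting nanotube carbon, leaving each dose short of polymer and making a good sorbent look poor.

Remeasure the loading before changing the chemistry. These tubes probably combust together with the coating, even where bare ones are stable, so your 10 mg might really be 3–5 mg. Obtain nitrogen percentages by CHN analysis of washed, dried sorbent, starting tubes and the same quaternized polymer. Divide 10 mg by (N_sorbent − N_tubes)/(N_polymer − N_tubes), and repeat the dye test with that mass of sorbent.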